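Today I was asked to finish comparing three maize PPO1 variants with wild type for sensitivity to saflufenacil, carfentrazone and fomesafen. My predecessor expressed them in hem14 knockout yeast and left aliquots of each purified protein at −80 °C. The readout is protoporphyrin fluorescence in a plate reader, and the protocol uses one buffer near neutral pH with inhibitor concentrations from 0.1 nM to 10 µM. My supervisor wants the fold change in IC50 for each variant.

The usual approach is to use one pH and a modest dose range for every herbicide, and its flaw appears when the readout is yeast growth. Living cells can demand hundreds of times the enzyme IC50, with pH tuned for each compound: roughly 500 µM at pH 3 for saflufenacil, but 100 µM at pH 6 for carfentrazone. Fomesafen may not stop them at all, so growth can be mistaken for resistance.

My samples, though, are purified proteins. The yeast only manufactured them, and no cell stands between inhibitor and target. The reason for adjusting pH and raising doses is absent, and pH 3 would probably just inactivate the enzymes. I'll follow the protocol as written.

1. I'll thaw the proteins on ice and prepare fresh protoporphyrinogen, keeping it away from light.
2. I'll find an amount of each enzyme that gives a linear initial rate in the standard buffer.
3. I'll dilute each herbicide across the stated range, holding DMSO constant in all wells.
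4. I'll include solvent-only wells to define full activity and enzyme-free wells to measure spontaneous substrate oxidation.
5. I'll start the reactions with the same substrate concentration throughout, running wild type on every plate.
6. I'll subtract the background rate, express the remainder as a percentage of uninhibited activity, and fit activity = 100/(1 + (concentration/IC50)^h), where h is the slope factor.
7. I'll repeat the measurements independently and report each variant's IC50 divided by the wild-type IC50, with its uncertainty.

If a variant stays above half activity at 10 µM, I'll extend the series or report a lower bound. Fomesafen stays in the panel on the same terms as the other two, since its poor performance against intact yeast has no bearing on these wells. The resulting ratios will describe enzyme sensitivity, which is what I was asked for.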